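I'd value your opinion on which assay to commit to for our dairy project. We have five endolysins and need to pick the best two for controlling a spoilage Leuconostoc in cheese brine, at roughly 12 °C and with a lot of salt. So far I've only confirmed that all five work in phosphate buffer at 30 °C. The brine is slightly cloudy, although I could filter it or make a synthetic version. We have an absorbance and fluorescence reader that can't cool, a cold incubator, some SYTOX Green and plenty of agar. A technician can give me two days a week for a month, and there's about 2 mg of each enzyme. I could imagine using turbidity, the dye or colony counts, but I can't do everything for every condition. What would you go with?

I'd commit to colony counts in real brine at 12 °C. They measure killing and tolerate cloudiness, whereas your reader can't hold the temperature and salt can distort SYTOX signals.

Filter-sterilise the brine and add brine-adapted Leuconostoc at about 10⁶ CFU/mL. Test all five enzymes at 5 and 50 µg/mL in 200 µL, alongside an enzyme-free control, sampling at 1 and 24 hours. Keep both times, since some lysins lag in unfavourable conditions and may kill well despite a poor first hour. Three independent runs use well under 0.1 mg of each. Dilute immediately, with proteinase K in the first tube to stop carryover killing, and spot 10 µL drops on MRS agar at 25 to 30 °C.

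Spend week one on a pilot to adjust doses, and the next two ranking by log reduction. In week four, confirm the best pair in unfiltered brine, separately and together.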